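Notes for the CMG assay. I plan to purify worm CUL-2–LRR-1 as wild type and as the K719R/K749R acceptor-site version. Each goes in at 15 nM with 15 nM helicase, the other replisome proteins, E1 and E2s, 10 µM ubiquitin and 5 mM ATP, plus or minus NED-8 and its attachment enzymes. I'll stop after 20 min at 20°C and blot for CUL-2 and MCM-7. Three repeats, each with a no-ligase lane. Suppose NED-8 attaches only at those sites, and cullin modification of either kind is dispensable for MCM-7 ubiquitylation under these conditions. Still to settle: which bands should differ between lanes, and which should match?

Let's draw five lanes: no ligase, wild type without and with NED-8, and the double mutant without and with NED-8. The CUL-2 blot reports what gets attached to the ligase, while the MCM-7 blot reports what the ligase does to its substrate.

One thing could blur the CUL-2 pattern. Every reaction contains ubiquitin, E1 and E2s, so the cullin can itself be ubiquitylated, including at the lysines NED-8 normally uses. The two modifiers are nearly the same size, so a shifted band needn't mean neddylation. This would only obscure the comparison if ubiquitylation shifted about as much CUL-2 as neddylation does. The lanes without NED-8 show us that directly, and a NED-8 blot would resolve any overlap.

We might also wonder whether equimolar ligase and helicase for 20 minutes could reach a plateau and hide a rate difference. That would matter for a claim about equal kinetics, but it doesn't change the endpoint we predict under these conditions.

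So the differences should be on the CUL-2 blot. Wild type with NED-8 should show a band roughly 8–9 kDa higher, possibly with a second step if both sites are used, and correspondingly less unmodified protein. Wild type without NED-8 should lack the neddylated species, though it may show ubiquitylated bands. The two mutant lanes should match each other, with mainly unmodified CUL-2 and no NED-8-dependent shift. Any ubiquitylation at K719 or K749 will also disappear, and any remaining ladder reflects other sites. The no-ligase lane should have no CUL-2.

On the MCM-7 blot, all four ligase-containing lanes should match, with similar ubiquitin ladders or smears and similar depletion of the unmodified band. Only the no-ligase lane should differ, with MCM-7 remaining essentially unmodified.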